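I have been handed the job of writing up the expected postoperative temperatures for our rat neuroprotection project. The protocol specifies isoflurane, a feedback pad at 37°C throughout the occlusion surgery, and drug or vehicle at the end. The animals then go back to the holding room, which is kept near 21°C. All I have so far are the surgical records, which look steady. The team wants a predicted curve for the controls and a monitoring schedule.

My first thought is a flat line, since isoflurane wears off so fast. But being awake does not mean a rat can regulate its temperature, and those steady records end when the pad comes off. I should draw the controls falling to roughly 34.5°C about 45 minutes after waking, then drifting back over a few hours. The mean curve will be slightly shallower because the troughs will not coincide.

Could stroke fever cancel this? I cannot count on it without signs of hypothalamic involvement. Even warmed hypertensive rats may run only 37–38°C after filament occlusion. Still, the cooling estimate comes from rats without stroke, so I need a pilot with both shams and strokes.

I will ask for implanted loggers reading every five minutes for 24 hours, plus a thermometer by the cages. Cages should sit half on a 37°C mat for about six hours, longer if needed. I will compare individual minima, their timing and time below 36°C, and check that any drug benefit holds in demonstrably normothermic animals.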